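A microbial ecologist would naturally assume that agarose just keeps cells on a filter. Applied before fluorescent labeling, however, it raises the background and conceals weakly active cells, possibly by holding dye that should have washed away.

A fish immunologist might think equally little about cotton, yet mucus collected with it yields falsely low levels of immune proteins, probably because they stay on the fibers. Retention would explain both the excess on one solid and the shortage in liquid leaving the other.

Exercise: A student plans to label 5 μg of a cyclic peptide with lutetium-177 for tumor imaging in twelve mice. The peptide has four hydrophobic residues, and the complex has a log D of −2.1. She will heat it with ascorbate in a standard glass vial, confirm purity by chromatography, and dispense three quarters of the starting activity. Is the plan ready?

Solution: The plan exposes a scarce solute to a surface presumed inert, although many small attractions can immobilize much of it. Like the agarose, her vial may keep the signal, and like the mucus, her liquid may come away depleted. Losing more than a quarter would leave mice undosed.

She needs a recovery test first. A few micrograms of a similar technetium peptide can leave upwards of 80% on plain glass, so a negative log D is no assurance, although her compound may differ.

She should run her recipe beside silanized vials containing 5, 15 and 30 μg, then assay the liquids and drained vials separately. Silanization with modest carrier should reduce any loss. Because tumor uptake can be greatest at middling molar activity, she should judge the extra peptide by biodistribution, and choose a mass that reliably supplies twelve doses with good uptake.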